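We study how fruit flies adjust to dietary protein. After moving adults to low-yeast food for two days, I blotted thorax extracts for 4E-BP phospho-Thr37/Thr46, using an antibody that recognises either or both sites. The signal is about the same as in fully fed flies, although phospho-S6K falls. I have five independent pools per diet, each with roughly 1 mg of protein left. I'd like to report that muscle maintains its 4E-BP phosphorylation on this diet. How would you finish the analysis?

Hold that conclusion until you have measured the singly and doubly phosphorylated forms separately. Your antibody adds them together, so a loss of one can be offset by a gain in the other. Support for such cancellation is narrow and comes from cultured cells, but you can test it in the extracts you blotted.

1. Use the fly sequence to select a protease that leaves the two sites together without damaging the epitope. Predict the masses, allowing for missed cleavages and 79.97 Da for each phosphate.
2. Order heavy synthetic versions of the single form, the double form and an unmodified 4E-BP peptide.
3. Denature, reduce, alkylate and digest 100–200 µg from each pool. Spike every digest with the same amounts of standards and clean up on C18.
4. Couple your existing antibody covalently to magnetic beads and incubate with the digest overnight at 4°C. Recover the unmodified peptide with its own antibody beads.
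5. Rinse in PBS, then 10 mM ammonium bicarbonate, then water. Begin with buffered 1 M KCl if background is troublesome.
6. Elute onto a MALDI plate with CHCA in 50% acetonitrile and 0.4% trifluoroacetic acid, keeping the spots compact. Verify peaks by reflector mode or MS/MS and measure them in linear mode.
7. For each form, divide the low-yeast endogenous/standard ratio by the fully fed ratio. Then divide by the unmodified peptide's fold change, since diet can alter 4E-BP abundance.
8. Run replicate captures to estimate technical error, and check that missed-cleavage products with matching standards agree.

Report two fold changes, with uncertainty across pools. If the double form falls as the single rises, the blot concealed a dietary response. If both hold steady, your interpretation is supported. You will need MS/MS to say which threonine carries a lone phosphate, and the relative heights of the two forms cannot tell you occupancy.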